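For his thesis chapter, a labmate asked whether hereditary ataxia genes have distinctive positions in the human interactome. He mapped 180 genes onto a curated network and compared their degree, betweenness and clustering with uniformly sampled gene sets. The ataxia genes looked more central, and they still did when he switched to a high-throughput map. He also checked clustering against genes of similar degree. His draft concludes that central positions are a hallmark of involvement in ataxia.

The analysis supports a description of these genes, but it leaves their functions as an untested explanation. Ataxia genes gather in processes such as DNA repair and ion transport, which have their own wiring, and genes with many functions tend to have more partners. Changing maps reduces study bias without removing those differences. Genes of similar degree can still do entirely different jobs.

He should rebuild the null from non-disease genes with the same functional profile. The labels come from Gene Ontology biological process, propagated to ancestors, without electronic evidence or evidence from physical interactions, which would reuse the network. He should retain each term with at least n genes whose children all have fewer, tuning n from 500 until several dozen remain. Only annotated network genes take part, and genes for ataxia or related disorders cannot be controls.

Each control set begins as a random draw the size of the eligible ataxia list. Its distance is the sum, over terms, of (ataxia count − control count)². He then picks one member and one outside pool gene at random, and trades them only if the distance shrinks. This continues to zero or 100,000 proposals. About 10,000 usually suffice, but he should confirm that the curve has flattened. Filling terms separately would overshoot, since each recruit carries other labels. He needs 1,000 independent runs, plus unmatched draws from that pool.

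Good sets have far smaller distances than the unmatched draws and the same average number of terms per gene as the ataxia list. They must also differ from one another, or the null is unreliable. A rerun with finer terms tests sensitivity.

The chapter should plot ataxia quantiles against both baselines from the 25th to the 75th percentile. Each quartile's p is the share of control sets at least as extreme. A lost difference is consistent with functional composition, while a retained one exceeds it without showing cause. Either is possible for ataxia. Unannotated genes and uneven attention to individual genes remain limitations.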